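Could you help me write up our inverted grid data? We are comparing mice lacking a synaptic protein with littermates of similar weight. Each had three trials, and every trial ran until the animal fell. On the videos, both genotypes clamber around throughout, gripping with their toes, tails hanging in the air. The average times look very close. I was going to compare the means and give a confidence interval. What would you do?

Go ahead with that comparison. Similar grid times mislead when impaired mice save effort by holding still, using their hind paws as hooks and coiling their tails around the bars, or when a cutoff gives nearly everyone the same score. Those cases need a harder task, such as a thin rod. Your videos show both genotypes moving and gripping in the same way, and you timed every fall, so you have no such reason to add one.

First plot the times by trial to see whether practice or fatigue affects the groups differently. If the patterns agree, average the three trials for each mouse, making the animal your unit of analysis. Compare genotypes with Welch's test, using log times if the values are strongly skewed. Report the difference, or the ratio if you used logs, with its 95% confidence interval.

If that interval excludes a reduction you would consider important, you can say that a large deficit in hanging endurance is unlikely. Describe the climbing and the absence of a time limit in your methods.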